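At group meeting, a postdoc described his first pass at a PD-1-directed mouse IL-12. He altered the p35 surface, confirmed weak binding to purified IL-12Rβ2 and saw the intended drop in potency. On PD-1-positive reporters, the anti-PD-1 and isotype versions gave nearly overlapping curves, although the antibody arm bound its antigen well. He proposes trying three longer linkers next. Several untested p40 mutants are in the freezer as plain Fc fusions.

Check the choice of mutant before changing linkers. Overlapping curves are what you would expect if this cytokine still binds cells unaided. Its p40 is untouched and can probably hold it on IL-12Rβ1, whatever happens with purified IL-12Rβ2. PD-1 binding would then duplicate an existing tether and leave the signaling fault unrepaired.

Compare wild type, this mutant and the frozen p40 mutants, all without the targeting antibody, on cells expressing both receptor subunits. Use anti-Fc flow cytometry over roughly 10 pM to 1 µM, making sure wild type plateaus. Remove background using receptor-negative cells, and repeat on activated T cells. If the p35 mutant stains much like wild type, shelve it. Rebuild with a mutant that has lost most of its staining yet still activates STAT4 at high concentrations.

For the new pair, divide the isotype EC50 by the anti-PD-1 EC50. Look for a value well above one that collapses when PD-1 is absent or blocked. That direct check matters, since this explanation is inferred from only a few IL-12 designs.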